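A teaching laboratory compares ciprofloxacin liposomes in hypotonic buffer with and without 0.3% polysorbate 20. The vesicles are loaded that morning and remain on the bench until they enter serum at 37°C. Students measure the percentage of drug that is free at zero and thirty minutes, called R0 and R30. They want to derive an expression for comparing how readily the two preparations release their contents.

Divide newly freed drug by drug initially enclosed. Since 100 − R0 starts inside and R30 − R0 escapes, percent release equals 100 × (R30 − R0)/(100 − R0).

Freezing would complicate the interpretation. Polysorbate 80 then causes agglomeration despite sucrose, while compatible polysorbate 20 or Brij 30 mainly adds a burst, with the crystallized remainder releasing roughly half as fast. These vesicles stayed on the bench, so that cause is absent. Compare the two values directly, and read a reproducibly higher one as faster release.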